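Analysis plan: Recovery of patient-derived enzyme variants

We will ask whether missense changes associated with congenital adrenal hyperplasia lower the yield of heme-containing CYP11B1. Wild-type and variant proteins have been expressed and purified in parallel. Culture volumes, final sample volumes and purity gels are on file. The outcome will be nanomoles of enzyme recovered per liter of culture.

A quick CO difference reading could mistake poor reduction for poor yield, because dithionite leaves some CYP11B1 ferric despite saturating substrate. We will therefore calculate yields from unreduced samples containing 400 µM 11-deoxycorticosterone, using the general coefficient ε393 = 96 mM⁻¹ cm⁻¹. Only pure samples that shift cleanly to high spin will qualify, and inactive heme may still contribute.

Separate aliquots will receive 5 mM Cymal-5 without steroid, followed by dithionite and CO. Evidence for this in variants is thin, so any 392 or 420 nm feature remaining in absolute spectra will mark that CO estimate as a lower bound.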